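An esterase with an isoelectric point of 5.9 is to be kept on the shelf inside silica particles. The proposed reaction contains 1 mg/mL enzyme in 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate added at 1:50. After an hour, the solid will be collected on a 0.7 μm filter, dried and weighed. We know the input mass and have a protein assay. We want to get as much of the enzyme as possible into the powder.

An isoelectric point of 5.9 makes this enzyme negative at pH 7, like the growing silica. To become powder, protein must join particles large enough to be filtered. With weak attraction, it may stay dissolved or in tiny particles that pass through. This probably explains why acidic proteins can yield essentially nothing in Tris.

Next, solid mass is silica plus protein, and silica can precipitate alone. Magnesium can therefore add solid while leaving most enzyme behind, so weighing cannot establish capture.

Protein mass, however, is conserved. If the input is M, and the supernatant and water wash after centrifugation at 14,500 × g contain S and W, the pellet holds M − S − W. Hence capture = 1 − (S + W)/M.

To raise that fraction, replace Tris with 50 mM glycine at pH 7.4 without additives, and monitor the pH. Capture can approach completeness. This choice rests on limited observation and does not follow from charge alone. Check it at 1 mL against Tris and Tris with 20 mM calcium chloride, including protein-free blanks. Scale up the best, and assay its filtrate to confirm retention.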